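A system that keeps changing can erase its own early response. A vaccinated monkey may have no detectable challenge virus in tissues collected months after exposure, yet carry immune memory of a protein unique to that virus. An infection probably took hold and was controlled before anyone looked.

Something comparable happens when a lipid drug formulation is digested in a test vessel. Aqueous drug can crash within minutes and then climb back, possibly because solubilising capacity is exceeded only briefly. The mechanisms differ, but both endpoints understate what happened.

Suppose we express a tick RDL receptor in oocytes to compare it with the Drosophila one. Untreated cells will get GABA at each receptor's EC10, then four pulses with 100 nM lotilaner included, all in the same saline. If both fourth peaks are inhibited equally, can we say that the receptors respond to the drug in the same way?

We would be comparing two histories by where they finish, and early differences can close. The first pulse is our counterpart of the days after challenge or the first minutes of digestion. Ignore it, and we may overstate the resemblance.

On the fly receptor, lotilaner delivered with 1 μM GABA boosts the first peak to about 130% of control, and only afterwards cuts responses to about 70%. We don't know why, or whether the tick receptor follows suit.

So test both in unexposed cells. Establish a baseline with five 30-second pulses, one each minute, then compare peak and end currents for every drug pulse. Include fipronil, which should inhibit immediately, and claim similar onset only if the first pulses agree too.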